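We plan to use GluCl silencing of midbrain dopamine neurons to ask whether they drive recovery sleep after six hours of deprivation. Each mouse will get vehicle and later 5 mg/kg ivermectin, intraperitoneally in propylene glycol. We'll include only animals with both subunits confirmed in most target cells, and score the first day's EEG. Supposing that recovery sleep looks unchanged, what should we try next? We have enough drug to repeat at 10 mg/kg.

Most people would blame poor expression, but your inclusion rule takes care of that. I'm more concerned about raising a dose until something happens when vehicle is the only comparison. A compound can act on other processes that feed the same measurement, and all of it then gets booked to the intended target. Microbiologists meet this with aminooxyacetate, which should lower bacterial sulfide output but can raise it, probably by also inhibiting enzymes that use sulfide up.

Your measurement is sleep, and ivermectin has its own route to it. At 10 mg/kg, mice without a working channel can spend more time awake and less in NREM and REM sleep. If that carries over to recovery, doubling the dose would hand you a blunted rebound even if these neurons had no role.

Stay at 5 mg/kg, which appears to sit in a narrow window: it can silence cells without detectably changing ordinary control sleep, whereas 2.5 mg/kg doesn't alter sleep even with both subunits. Check silencing on day two, using c-Fos with a dopamine cell marker in a separate group. Record for four days and analyse light and dark phases separately, since the effect may emerge only in the dark on days two to four. Then move your deprivation into that period, and put mice carrying only the β subunit through the same injections and deprivation. Credit the neurons only with a change beyond theirs.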